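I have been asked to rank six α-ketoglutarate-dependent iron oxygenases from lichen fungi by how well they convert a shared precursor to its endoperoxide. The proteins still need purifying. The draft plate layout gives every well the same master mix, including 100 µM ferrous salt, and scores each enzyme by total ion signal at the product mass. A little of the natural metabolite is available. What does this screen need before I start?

My score would count an isomer as a success. That matters here, because NvfI, another endoperoxide-forming member of this family, gives a stable product of identical mass in place of its peroxide when supplied with this much iron. Left unsupplemented, it makes mostly the peroxide. Any of my six might do likewise, and then I could pick a winner for making something we do not want.

I will keep EDTA out of the purifications and take the iron out of the master mix. Each enzyme gets one well with no addition, one with 100 µM FeSO₄, and one with 1 mM EDTA to check metal dependence. The natural metabolite will tell me which retention time to score.

An empty unsupplemented trace could just mean that a protein has lost its metal. About one equivalent of iron seems a reasonable gamble before I write that candidate off.

I will rank on the peak that matches the metabolite, and allow the full supplement only for enzymes whose product is the same with and without it.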